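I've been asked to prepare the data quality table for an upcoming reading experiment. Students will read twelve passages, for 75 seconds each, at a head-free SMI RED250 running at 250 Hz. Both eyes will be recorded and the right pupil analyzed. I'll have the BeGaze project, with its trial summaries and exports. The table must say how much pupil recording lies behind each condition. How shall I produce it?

There's a ready-made number in those summaries, but it was defined for someone else's purpose. A measure of whether an instrument was working may reasonably disregard interruptions blamed on the subject. If any interruption, however long, can be blamed that way, the measure stops saying how much data exists.

That's the trouble with multiplying the tracking ratio by 75. SMI leaves blink-labeled samples out of its losses, and evidently lets long dropouts take that label, with no apparent cap. A passage rated 98% would enter my table as 73.5 seconds when the right eye might have under 50. I'd be overstating our evidence.

I'll build the table from the right eye's raw export. Measured seconds will be the number of samples with a positive diameter and no blink label, divided by 250, before any interpolation. I'll begin by excluding passages with a blink longer than 5,000 ms, and look at coverage too, in case many shorter gaps have piled up. After cutting 100 ms on each side of blinks and finishing the cleaning, I'll recount for usable seconds. Each condition's row will give the median and minimum of both quantities, and the number excluded under each rule.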